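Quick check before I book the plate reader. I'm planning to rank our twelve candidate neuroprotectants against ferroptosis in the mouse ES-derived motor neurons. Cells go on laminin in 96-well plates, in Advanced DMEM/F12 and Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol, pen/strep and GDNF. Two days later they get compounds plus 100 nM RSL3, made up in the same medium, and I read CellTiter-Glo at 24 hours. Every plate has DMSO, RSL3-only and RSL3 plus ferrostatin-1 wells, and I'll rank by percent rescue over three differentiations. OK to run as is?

Ranking by percent rescue requires RSL3 to kill a substantial share of the neurons. A dose of 100 nM is familiar from sensitive cell lines in ordinary serum medium, so the question is whether it transfers to this formulation.

Antioxidant-free B27 removes the obvious obstacle, including vitamin E. CellTiter-Glo could be influenced by compounds that alter ATP, but it is reasonable for an initial ranking if the killing is strong. Three differentiations and controls on each plate deal adequately with batch variation.

The rest of the medium, however, is still protective. Advanced DMEM/F12 brings its own ascorbate phosphate, glutathione and selenite, the last of which supports GPX4 production. More concerning is the 0.1 mM β-mercaptoethanol, which reacts with cystine and delivers cysteine to cells independently of the cystine-glutamate antiporter. This is best known for defeating erastin, and RSL3 might seem exempt because it acts downstream on GPX4. Yet a low dose may leave some GPX4 active, and a generous cysteine supply supports both that remaining enzyme and sulfur species that trap radicals without it. RSL3 is also an electrophile being diluted into a nominal thousandfold excess of thiol, although direct inactivation may be slow and is the less certain concern.

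There is consequently a substantial risk, short of a certainty, that the RSL3-only wells will barely die, although findings on whether β-mercaptoethanol blunts RSL3 killing are mixed across laboratories. The ferrostatin-1 controls would expose the missing window, but only after the cells were spent, and dividing by a small window would make the ranking mostly noise.

The screen should wait for one pilot plate. Titrate RSL3 from about 10 nM to several micromolar, with and without β-mercaptoethanol during treatment, keeping the DMSO and ferrostatin-1 controls. Provided the neurons tolerate its omission, run the screen without β-mercaptoethanol at a dose giving roughly 70 to 80% signal loss that ferrostatin-1 largely prevents.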